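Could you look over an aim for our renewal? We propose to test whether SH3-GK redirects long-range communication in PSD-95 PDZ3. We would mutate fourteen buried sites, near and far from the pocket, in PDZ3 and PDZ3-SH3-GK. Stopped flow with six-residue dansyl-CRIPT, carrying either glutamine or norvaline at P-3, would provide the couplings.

Duplicate every cycle, in both constructs, using CRIPT's last fifteen residues, even if the affinities match. Your short probe yields couplings of mostly opposite sign between constructs, whereas the extended one yields weaker maps that agree better. Alone, it could make a ligand-specific contrast look like general rewiring. Avoid promising that the change reflects extra contacts, since moving the dansyl group is also a candidate.

Request funds for twice the measurements. Compare the between-construct differences at each length against their propagated errors, and build your claim, for these ligands, on those that persist.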